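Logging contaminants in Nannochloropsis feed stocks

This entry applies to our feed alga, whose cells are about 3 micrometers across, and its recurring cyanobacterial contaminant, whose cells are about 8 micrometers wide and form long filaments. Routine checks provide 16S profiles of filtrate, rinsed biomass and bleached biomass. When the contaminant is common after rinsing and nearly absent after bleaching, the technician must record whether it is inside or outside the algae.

1. Check that it could fit inside. Bleach depletion is ambiguous for possible endosymbionts, which might suffer internal DNA damage or lose an extracellular stage. This contaminant is larger than the alga, so that concern does not apply.
2. Exclude chloroplast reads and review the blanks, because host plastids can be classified as cyanobacteria and reagents can contribute DNA.
3. Log the contaminant as external and depleted by bleach, giving both percentages. No localization imaging is needed.
4. Recheck the stock after regrowth, because a few surviving filaments can repopulate it.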